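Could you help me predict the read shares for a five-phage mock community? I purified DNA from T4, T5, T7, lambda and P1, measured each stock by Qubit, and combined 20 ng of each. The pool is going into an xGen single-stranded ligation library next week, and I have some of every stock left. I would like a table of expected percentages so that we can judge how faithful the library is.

Most people would write down 20% each, then mark T4 down because its glucosylated, hydroxymethylated cytosines might hinder library preparation. Expect the opposite. Qubit appears to under-read this DNA about threefold, so you probably added nearer 60 ng. Single-stranded ligation recovers it fairly well, giving roughly two to three and a half times its nominal share. Severe loss belongs to multiple displacement amplification.

1. Make sure the leftover stocks are free of RNA and nucleotides, which inflate absorbance.
2. Divide each stock's absorbance-based concentration by its Qubit concentration.
3. Divide that ratio by the typical ratio of your ordinary stocks to get k. Until then, use 3 for T4 and 1 for the others.
4. Calculate each share as k × m divided by the sum of k × m, where m is the Qubit mass.

Your table then reads 60/140, or 43%, for T4 and about 14% for each other phage. Judge the library against those figures. T4 may land somewhat lower, because a modest library penalty may remain.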